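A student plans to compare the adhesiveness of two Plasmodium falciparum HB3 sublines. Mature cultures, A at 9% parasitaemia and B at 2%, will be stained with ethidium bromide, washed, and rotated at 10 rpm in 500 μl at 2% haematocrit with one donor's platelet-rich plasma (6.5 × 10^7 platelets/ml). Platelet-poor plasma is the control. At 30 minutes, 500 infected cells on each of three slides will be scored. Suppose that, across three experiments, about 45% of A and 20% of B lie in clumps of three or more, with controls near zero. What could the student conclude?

My first question is whether the percentage in clumps measures only stickiness. A clump forms when infected cells meet and platelets bridge them, so it also depends on how often they collide. At the same haematocrit, A contains 4.5 times as many infected cells per microlitre as B. Each infected cell in A therefore meets potential partners roughly 4.5 times as often, and requiring three cells per clump makes early scores especially sensitive to density.

Is that enough to matter? The observed difference is only 2.25-fold. If I crudely treat recruitment as first order, 20% clumped in B would become roughly 60% at A's encounter rate. That is no precise correction, but it shows that density alone could cover the whole gap. Scoring 500 infected cells equalises the denominator without equalising encounters, and the platelet-poor controls only establish that platelets are needed.

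I also wonder whether A could run short of platelets. It has roughly 2 × 10^7 infected cells per ml, giving at most about three platelets each, against about fifteen in B. That might restrain A somewhat, but I cannot assume that it cancels the collision advantage.

I would conclude that both sublines show platelet-dependent clumping, but that these data cannot rank their adhesiveness. B could be equally or even more adhesive. The student should dilute A to 2% parasitaemia with uninfected red cells, match parasite stage, haematocrit and platelet concentration, and repeat. A difference persisting under those conditions would support a real difference between the sublines.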